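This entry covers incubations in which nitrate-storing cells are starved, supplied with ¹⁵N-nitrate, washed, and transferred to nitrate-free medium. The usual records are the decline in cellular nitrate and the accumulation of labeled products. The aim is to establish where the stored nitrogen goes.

1. Freeze and thaw at least three washed time-zero samples repeatedly, then measure total nitrate and ¹⁵N-nitrate. Old nitrate can survive starvation, leaving the store only about half labeled.
2. Calculate f = ¹⁵N-nitrate / total nitrate for every batch, because carryover varies.
3. Divide each product's excess ¹⁵N gain by (f × stored nitrate consumed). Otherwise, unlabeled product looks like missing nitrogen.
4. Rule out external nitrate uptake or remeasure f, since the calculation assumes it is constant.
5. Add the corrected yields before proposing another sink, because the gap may have closed.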